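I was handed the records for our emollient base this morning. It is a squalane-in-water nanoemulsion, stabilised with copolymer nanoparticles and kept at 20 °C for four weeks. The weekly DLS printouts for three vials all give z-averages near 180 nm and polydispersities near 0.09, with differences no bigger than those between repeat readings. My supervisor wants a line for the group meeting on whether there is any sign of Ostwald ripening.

Can I take the steady size at face value? I would hesitate with a slightly water-soluble oil such as n-dodecane. Oil of that kind passes through the water from small droplets to large ones, and over weeks the distribution can widen while the z-average hardly moves. I would then want the droplets separated by size in an analytical centrifuge before saying anything reassuring.

Our oil is squalane, though. It is so much less soluble that this transfer should be negligible over a month at room temperature, which is why people use it as the control in ripening experiments. A constant diameter is just what I should expect, and the steady polydispersity agrees. I see no reason to book centrifuge time for this question.

I'll do the ordinary thing and plot diameter against week, with the scatter between vials as error bars. My line will read: "The squalane emulsion showed no sign of ripening over four weeks at 20 °C, with z-average and polydispersity unchanged within repeatability."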